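A hurried reader of pika surveys might conclude that these mountain mammals continually colonise and abandon plots. Some of that turnover comes from old droppings judged fresh, or calls assigned to the wrong plot. Unambiguous records, such as clear sightings, let analysts estimate those errors.

A similar reader might believe that a mutation has reached an unexpected brain lineage because a few nuclei yield mutant transcripts. Amplification or barcode errors are possibly responsible, so lineage claims need independently supported molecules. Both searches examine so much ordinary material that infrequent mistakes become apparent biology.

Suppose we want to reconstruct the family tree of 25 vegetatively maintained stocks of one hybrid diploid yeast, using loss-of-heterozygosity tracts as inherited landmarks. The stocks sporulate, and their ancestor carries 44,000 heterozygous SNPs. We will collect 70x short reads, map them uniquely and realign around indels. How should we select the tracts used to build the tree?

Landmarks will be uncommon and opportunities for error plentiful, so some apparent novelties may be misreadings. The cases match in logic, though their mechanisms differ:

- Heterozygous regions correspond to empty plots and nonmutant nuclei.
- Brief homozygous runs correspond to ambiguous signs and unsupported molecules.
- Haploid spores supply the stronger evidence, as sightings and independent reads do.

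Keeping every run would lengthen branches, and recurring errors could unite stocks that are not close relatives.

Despite good depth and alignment, tracts of fewer than ten SNPs, most often two or three, can be artifacts, probably from genotyping diploids. Build the provisional tree from tracts with at least ten, filtering by marker number rather than physical length. Sequence all four spores of a tetrad from several stocks, looking for 4:0 segregation at each candidate. Place the final cutoff where contradictions stop, apply it to every stock, and let a shorter tract define a branch only after spores or Sanger sequencing confirm it.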